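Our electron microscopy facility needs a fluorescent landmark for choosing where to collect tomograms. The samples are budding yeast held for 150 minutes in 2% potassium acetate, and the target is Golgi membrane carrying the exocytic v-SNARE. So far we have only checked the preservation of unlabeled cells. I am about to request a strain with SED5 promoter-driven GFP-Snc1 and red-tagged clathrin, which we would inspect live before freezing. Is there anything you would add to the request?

Replace both labels. Weakly expressed GFP-Snc1 becomes diffuse in almost all cells in acetate, and clathrin leaves the Golgi, so you would have little to aim at. Request Snc2 with one N-terminal GFP, at its own locus under the SED5 promoter, because this paralog remains bright on enlarged trans-Golgi compartments. For red, request three mCherry copies on the C-terminus of Drs2, an integral membrane protein. Target spots carrying both colors. Their overlap is inferred from each protein's overlap with Tlg2, so verify it in live starved cells before freezing anything.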